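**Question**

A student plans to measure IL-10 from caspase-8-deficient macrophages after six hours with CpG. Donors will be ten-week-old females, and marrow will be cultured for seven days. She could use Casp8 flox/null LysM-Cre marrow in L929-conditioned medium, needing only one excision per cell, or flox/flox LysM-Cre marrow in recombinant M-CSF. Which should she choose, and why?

**Model answer**

Both routes expand cells while imposing a handicap on them. Whenever some members of a population avoid a handicap, their descendants can come to dominate it. Thus Rhodopseudomonas bacteria can grow under kanamycin while most apparently lack the resistance plasmid, possibly because killing is slow.

Here the handicap is losing caspase-8, which early myeloid progenitors need. A single excision may remove it too soon, leaving undeleted cells to fill the dish. IL-10 would then look normal, and a real decrease would be missed.

She should choose flox/flox, in which complete loss may come late enough to be tolerated. Grown in 100 ng/mL recombinant M-CSF, about five times a routine dose, this marrow can yield deficient macrophages without necroptosis inhibitors. The timing explanation is unproven and laboratories disagree in their results, so she should pilot genotype and medium together. She should include Cre-negative littermates, and confirm deletion in the day 7 cells by PCR and immunoblot.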